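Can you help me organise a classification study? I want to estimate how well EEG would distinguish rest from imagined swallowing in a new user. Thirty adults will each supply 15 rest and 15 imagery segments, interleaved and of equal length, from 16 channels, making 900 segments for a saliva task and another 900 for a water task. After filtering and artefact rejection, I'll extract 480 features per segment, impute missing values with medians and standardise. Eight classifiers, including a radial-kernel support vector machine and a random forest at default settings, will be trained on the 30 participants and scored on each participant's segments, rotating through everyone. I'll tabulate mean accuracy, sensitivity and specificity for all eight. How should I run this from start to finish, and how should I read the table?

Change the validation before running anything: train on 29 participants and score only the one left out. As described, each model is trained on all 30 and then scored on segments it has already seen, so the table would show training fit and could not estimate performance in a new user.

With 480 features and only 900 segments, flexible classifiers can fit even meaningless labels. A default random forest will probably score at or near 100%, and the support vector machine may also look impressive. The ranking would largely reward memorisation.

Run the saliva and water tasks separately, as follows.

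1. Filter, reject artefacts and extract features using rules fixed in advance and blind to the labels. Record how many segments remain in each class.
2. Set aside all of one participant's segments.
3. Calculate imputation medians and scaling parameters from the other 29, then apply them to both sets.
4. Train all eight classifiers on those 29. Any tuning or feature selection needs an inner cross-validation, also grouped by participant.
5. Record accuracy, sensitivity and specificity for the held-out person, treating imagery as positive, and repeat for all 30.
6. Tabulate the means, approximate confidence intervals and spread across participants.

In the corrected table, chance accuracy is 50%. Use balanced accuracy if rejection leaves the classes uneven, and assess significance by shuffling labels within participants and repeating the whole procedure. Sensitivity tells you how often imagery is detected, while specificity tells you how often rest is correctly recognised.

Individual scores will be noisy, since 30 segments give a standard error of roughly nine percentage points near chance. Compare classifiers using paired participant scores, and treat small differences cautiously. The best of eight will be slightly flattered by selection, so name a primary classifier beforehand and use its held-out mean as your estimate for a new user.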